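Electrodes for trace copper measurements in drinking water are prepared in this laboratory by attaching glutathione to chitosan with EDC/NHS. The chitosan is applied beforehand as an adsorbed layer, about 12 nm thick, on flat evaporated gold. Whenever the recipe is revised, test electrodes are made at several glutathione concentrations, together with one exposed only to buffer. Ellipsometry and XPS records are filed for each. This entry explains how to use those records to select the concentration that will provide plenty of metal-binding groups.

The underlying gold also binds thiols, so extra sulfur may reflect glutathione displacing chitosan. This mechanism is unconfirmed for glutathione, so check each series.

1. Compare dry thickness and Au 4f with the buffer electrode first. Reject thinner films showing more gold, because these changes precede detectable gold-bound sulfur.
2. Reject electrodes with S 2p intensity near 162 eV, because thiol has reached the metal.
3. Among those passing, select the lowest concentration where total sulfur multiplied by the 164 eV fraction plateaus, because sulfur indicates loading only on intact coatings.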